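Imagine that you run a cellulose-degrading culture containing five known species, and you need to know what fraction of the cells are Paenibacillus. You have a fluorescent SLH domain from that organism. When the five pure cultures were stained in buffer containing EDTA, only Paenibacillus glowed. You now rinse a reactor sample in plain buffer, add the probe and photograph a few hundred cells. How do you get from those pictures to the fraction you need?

You would like to divide bright cells by total cells. That works only if bright means Paenibacillus in the reactor sample, and look at where you tested that assumption. You tested it in EDTA, which pulls lipopolysaccharide off outer membranes and loosens S-layers. A neighbor that binds the probe through those layers could be invisible in your test, then shine in the reactor sample and inflate your count.

So go back to all five pure cultures, and stain each side by side with no EDTA and with 10 mM EDTA. Should you bother with the Gram-negatives, which lack the classic ligand? Yes, because an SLH domain can bind an undisturbed Gram-negative surface. We have little evidence on how common that is, which is why you look. Count whole cells only, and challenge surprises with the bare tag and a binding-site mutant that no longer labels the host.

If untreated Paenibacillus stains reliably and its untreated neighbors stay dark, do your division. If a neighbor lights up, that ratio includes both organisms, and you need an independent identifier, such as a species-specific hybridization probe.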